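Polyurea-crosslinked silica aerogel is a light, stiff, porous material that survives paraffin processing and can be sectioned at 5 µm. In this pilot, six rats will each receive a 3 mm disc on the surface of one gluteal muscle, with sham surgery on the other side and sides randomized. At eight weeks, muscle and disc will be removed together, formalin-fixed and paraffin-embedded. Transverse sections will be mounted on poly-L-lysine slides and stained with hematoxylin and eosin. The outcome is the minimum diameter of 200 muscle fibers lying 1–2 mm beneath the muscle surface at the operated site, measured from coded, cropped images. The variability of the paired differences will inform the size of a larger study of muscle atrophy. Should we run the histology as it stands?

My first concern is whether a stiff disc will tear the sections, but the material survives paraffin processing and cuts at 5 µm. It could still lift from poly-L-lysine during staining. However, the measured fibers lie at least 1 mm away and adhere to the slide independently, so losing the disc or scuffing the interface should not cost me the outcome.

Is there enough tissue? A band 3 mm wide and 1 mm deep holds roughly a thousand fibers of 50 µm diameter, comfortably more than 200. Minimum diameter tolerates moderately oblique cuts, and formalin and paraffin shrinkage should affect both sides similarly, especially this far from the implant.

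Could the scorer recognize the treated side? The disc and its capsule would give it away, but coded images cropped to the deeper band exclude them. Fiber size varies with depth and between animals, which the matched depth and paired design address, while the randomized sham accounts for surgery and side.

I also wonder whether atrophy might be confined to fibers touching the disc. That is possible, but the stated outcome concerns deeper muscle, and the pilot needs to estimate variability in that outcome whether or not an effect appears. Six pairs will give only a rough standard deviation, which matters when sizing the larger study but gives me no reason to change the tissue preparation.

None of these risks undermines the fiber measurement, so I would run the histology as it stands.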